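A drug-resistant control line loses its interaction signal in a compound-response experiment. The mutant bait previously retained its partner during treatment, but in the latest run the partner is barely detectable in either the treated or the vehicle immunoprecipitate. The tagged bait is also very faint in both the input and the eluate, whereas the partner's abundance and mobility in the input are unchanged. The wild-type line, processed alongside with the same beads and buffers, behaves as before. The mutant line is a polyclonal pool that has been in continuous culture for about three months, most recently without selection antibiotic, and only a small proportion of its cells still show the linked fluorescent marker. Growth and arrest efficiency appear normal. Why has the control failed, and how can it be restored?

The pool has most likely lost expression of the mutant bait. Over three months, and especially without selection, cells that silenced or lost the construct have taken over. Faint bait in the input and few fluorescent cells both point to this, while the normal wild-type result clears the reagents. Because the partner is also missing with vehicle, this run says nothing about drug resistance.

There are three ways to restore the control, in order of preference:

- Thaw an early vial and resume selection once the cells recover, allowing one to two weeks.
- If there is no good stock, sort the marker-positive cells and expand them under selection. Antibiotic alone may work, but resistance can persist without bait expression.
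- If expression stays low or fades again, rederive the line, using an inducible construct if the mutant carries a fitness cost, or a safe-harbor insertion if silencing recurs.

Before repeating the experiment, confirm by flow cytometry that about 90% of cells are positive, and by blot that bait levels match the wild-type line. Then check that the partner-to-bait ratio is restored with vehicle and holds with compound. Simply scaling up the current lysate would add background and leave the lines poorly matched.

Freeze plenty of early vials, maintain selection, and replace cultures every six to eight weeks.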